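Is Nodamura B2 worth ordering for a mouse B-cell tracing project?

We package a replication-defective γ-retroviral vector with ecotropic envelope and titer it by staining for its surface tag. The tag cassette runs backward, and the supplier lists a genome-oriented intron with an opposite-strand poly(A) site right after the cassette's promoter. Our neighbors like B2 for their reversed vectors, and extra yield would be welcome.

Skip it for this construct. Your poly(A) site cuts the backward transcript short before it can form double-stranded RNA with the genome. That removes B2's benefit, and adding it anyway can leave you with less vector. The evidence is narrow and the mechanism unproven, so if you are curious, run at least three side-by-side pairs of B2 versus equal amounts of empty plasmid.

For disappointing yields, check whether splice sites beside the packaging signal could divert splicing. Anyone using VSV-G should also consider spliced particles getting back into producers and restoring the opposing transcript.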